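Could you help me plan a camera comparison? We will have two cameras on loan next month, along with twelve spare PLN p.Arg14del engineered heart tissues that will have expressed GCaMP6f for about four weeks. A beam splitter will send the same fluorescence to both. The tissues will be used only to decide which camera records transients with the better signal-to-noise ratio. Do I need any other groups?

Those twelve will do. A month of GCaMP6f partly relieves weakness and stress in these mutants, so you would need sensor-free groups to measure the disease itself. Your cameras will be watching the same signal, though, and a healthier tissue cannot favour either one.

Record simultaneously with matched exposure, frame rate and field of view, then swap ports to cancel any imbalance in the splitter. For each tissue, divide transient amplitude by the standard deviation of the baseline, compare the paired values, and choose the camera that scores higher.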